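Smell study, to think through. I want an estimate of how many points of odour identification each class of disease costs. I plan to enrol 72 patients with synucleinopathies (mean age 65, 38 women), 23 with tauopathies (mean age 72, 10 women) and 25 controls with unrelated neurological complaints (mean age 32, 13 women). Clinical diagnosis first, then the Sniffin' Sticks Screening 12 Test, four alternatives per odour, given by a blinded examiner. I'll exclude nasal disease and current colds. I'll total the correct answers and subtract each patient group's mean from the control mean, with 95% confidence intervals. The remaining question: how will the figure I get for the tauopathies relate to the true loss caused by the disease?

Follow one odour from the pen to your final number. It first has to reach the olfactory epithelium, and your exclusions deal reasonably with losses from blockage and colds. It then has to activate receptor neurons and pass through the bulb to the cortex. Disease can cause losses along that route, but so does ordinary ageing, and your tauopathy patients are 40 years older than your controls. Healthy people in their early thirties typically score roughly 11 out of 12, and those in their early seventies roughly 9 to 10. That gap of roughly one to two points could be as large as the tauopathy effect itself, which is often modest.

Next, the sensation has to be matched to a word. Memory or language problems can lose an answer even when the odour was perceived. That counts as a disease cost if you mean identification performance, though you couldn't call all of it sensory loss.

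The choice then becomes a score. Guessing yields about three correct answers, which compresses severe losses, but tauopathy patients will probably average well above that floor, so it is unlikely to offset the age effect. Finally, your subtraction puts the points lost to age and to disease into one number. Blinding cannot separate them, and the confidence interval will simply surround their sum.

Your figure will therefore most likely overestimate the loss caused by tauopathy, by roughly one to two points. An observed three-point deficit might represent only one or two points of disease. The synucleinopathy figure will also be inflated, probably somewhat less. Recruit controls spanning the patients' ages, with similar sex and smoking profiles, and then adjust for age. Regression on the planned groups would rest on too little age overlap to be trusted, so if you cannot recruit older controls, use age-specific norms for this test.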